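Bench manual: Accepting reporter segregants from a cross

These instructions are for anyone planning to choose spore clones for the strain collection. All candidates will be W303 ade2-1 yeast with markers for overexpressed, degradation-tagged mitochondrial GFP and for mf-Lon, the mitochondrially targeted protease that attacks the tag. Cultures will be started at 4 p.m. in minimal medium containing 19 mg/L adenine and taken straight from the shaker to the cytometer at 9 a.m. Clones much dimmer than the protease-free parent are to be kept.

A bright culture can mislead in this background, because mf-Lon visibly depletes the tagged reporter only after adenine has run down. Exponential cultures and those supplemented with 50 mg/L stay fluorescent even when the protease is sound. Seventeen undiluted hours at 19 mg/L already leaves the cells starved of adenine, so the usual scoring applies.

1. Make the medium with 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L of every other standard amino acid and 7.6 mg/L para-aminobenzoic acid. Include uracil for strains that need it. Use one batch so that all clones receive the same nutrients.

2. Inoculate the candidates, the protease-free parent and a strain without GFP. The parent shows how bright undegraded reporter is, and the nonfluorescent strain supplies the background.

3. Shake at 30°C and 180 rpm until morning. The scheduled harvest falls within the 16–18 hours after which most cells of a working strain have lost most of their signal.

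4. Run all samples with the same detector settings and gate on single cells, since clumps exaggerate brightness. Leave the mCherry channel out of the gating, because the pigment in these starved cells fluoresces there.

5. Subtract the background from each median GFP value and compare it with the parent's. Medians suit this assay because a minority of bright cells can remain in a good clone.

6. Set aside candidates that match the parent. Under these conditions, retained fluorescence is a fair reason to suspect the clone's genotype, protease expression or tag.

7. Record the markers and fluorescence of the dim candidates, so that later users have a reference, and freeze those clones for the collection.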